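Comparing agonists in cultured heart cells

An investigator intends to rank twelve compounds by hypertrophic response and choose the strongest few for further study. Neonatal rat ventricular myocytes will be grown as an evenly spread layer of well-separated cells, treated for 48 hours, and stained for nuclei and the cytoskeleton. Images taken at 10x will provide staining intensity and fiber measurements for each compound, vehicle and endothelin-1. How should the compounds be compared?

Imaging is suitable for this comparison. The reason for caution in similar screens comes from two-dimensional human stem cell-derived cardiomyocytes, where moderate increases in NPPA or NPPB can leave low-magnification readouts unchanged, and qPCR must precede an inactive call. The cells here are neonatal rat myocytes. In these, cytoskeletal intensity and fiber measurements together broadly track hypertrophic transcripts, provided clumping does not prevent fiber analysis. An evenly spread culture meets that condition.

The standard procedure therefore applies.

1. Plate all wells at the same density. Distribute replicate compound, vehicle and endothelin-1 wells across each plate, keeping the solvent concentration constant.
2. At 48 hours, fix and stain the wells together, using the same reagent batches and incubation times.
3. Choose an exposure that does not saturate the brightest wells. Keep it fixed, and collect the same number of fields from every well.
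4. Inspect the segmentation overlays as routine quality control. Exclude unfocused or damaged fields by criteria chosen in advance.
5. Extract background-corrected cytoskeletal intensity and fiber measurements, such as fiber area per cell. Summarize each by well, and divide by the mean vehicle value from the same plate.
6. Confirm that endothelin-1 separates from vehicle. Review nuclear counts too, so that cell loss is not mistaken for a response.
7. Repeat with independent cell isolations, treating each isolation as one biological replicate when estimating effects and their uncertainty.

Interpret intensity and fiber measurements jointly, since it is their combination that follows the transcriptional response. The agreement is broad, so the results support a ranking but do not supply numerical fold changes for any gene. Compounds whose differences are small relative to the variation between isolations are best placed in the same tier.

Advance the compounds that give the largest reproducible responses across the two kinds of measurement.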